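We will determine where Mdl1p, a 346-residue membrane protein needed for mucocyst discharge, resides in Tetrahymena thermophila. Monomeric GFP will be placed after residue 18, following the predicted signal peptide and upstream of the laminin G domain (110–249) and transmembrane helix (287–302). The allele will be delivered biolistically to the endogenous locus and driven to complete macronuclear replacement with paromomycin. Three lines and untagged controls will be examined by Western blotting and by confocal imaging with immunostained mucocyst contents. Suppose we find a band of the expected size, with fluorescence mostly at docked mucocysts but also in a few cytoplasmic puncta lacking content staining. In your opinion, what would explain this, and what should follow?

The predicted topology puts GFP in the mucocyst lumen, about 90 residues from the laminin G domain, leaving the transmembrane helix and cytoplasmic tail intact. The tag could still disturb folding or targeting, but a defect large enough to mislead would most likely cause endoplasmic reticulum retention or degradation. Accumulation at the very organelle whose discharge requires Mdl1p argues against that. A subtler functional defect is possible, but would probably leave the location unchanged.

Mucocyst proteases could also release GFP, making it a marker of the lumen. This would require much of the tag to be cleaved, which a band at roughly 65 kDa without substantial free GFP makes unlikely.

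The likeliest explanation is that Mdl1p resides in the membrane of docked mucocysts, with a minor pool in transport vesicles or endosomal compartments during delivery or turnover. Membrane proteins need not travel with core contents, so a few puncta lacking content staining are unsurprising, provided they are absent from untagged cells. The next step is to stimulate discharge with dibucaine or Alcian blue and compare with wild type. Because replacement is complete, normal discharge would show that the fusion functions. Endosomal and Golgi markers can then identify the puncta if their identity matters.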